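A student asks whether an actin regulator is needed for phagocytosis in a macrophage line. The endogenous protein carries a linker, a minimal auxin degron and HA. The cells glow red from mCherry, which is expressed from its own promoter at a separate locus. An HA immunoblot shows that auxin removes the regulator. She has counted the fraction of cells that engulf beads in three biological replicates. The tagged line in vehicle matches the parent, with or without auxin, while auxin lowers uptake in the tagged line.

Question 1. When can a fluorescent protein hide the effect of depletion?

It can do so when it is fused to the target along with the degron and weakens the target before any inducer is added. In an assay that needs high activity, the vehicle control then behaves like a knockdown. The difference between treatments can vanish even though degradation works.

Question 2. Does that apply to these red cells?

It does not. The mCherry is a separate protein and adds nothing to the regulator, which carries only the small tag that is the sensible default. Even a small tag can do harm, but the tagged cells in vehicle engulf beads as well as the parent does. There is no reason to remove the mCherry or rebuild.

Question 3. How should she analyse the counts?

She should make the ordinary comparison. For each replicate, she calculates 1 − I/V, where I and V are the fractions engulfing with auxin and vehicle, and then reports the mean with a confidence interval. The drop supports a role for the regulator in bead uptake.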